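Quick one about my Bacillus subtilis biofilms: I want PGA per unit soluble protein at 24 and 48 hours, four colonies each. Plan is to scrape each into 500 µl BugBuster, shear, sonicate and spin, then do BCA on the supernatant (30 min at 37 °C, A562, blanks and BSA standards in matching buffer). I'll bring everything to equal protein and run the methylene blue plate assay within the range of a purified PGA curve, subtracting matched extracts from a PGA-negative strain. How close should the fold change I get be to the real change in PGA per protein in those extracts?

The fold change depends on both the protein measurement and the dye measurement, and only errors that differ between the two ages will distort it.

PGA could in principle add colour to the BCA assay. However, that colour comes from copper reduction by cysteine, tyrosine, tryptophan and the ordinary α-peptide backbone. PGA lacks those residues, and its γ-linkages space the amides poorly for the biuret complex, so its response should be weak, especially at 37 °C. It could instead suppress colour by binding copper, but 1 mg/ml PGA supplies only roughly 0.4–0.9 mM carboxylate after dilution into reagent containing about 3 mM copper. Those carboxylates are also weak competitors against tartrate and BCA. Even a 20% error in the fold change would require the protein bias to differ by about that much between ages, which is unlikely in extracts dilute enough to pipette accurately.

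Methylene blue also binds other polyanions, including nucleic acids and teichoic acids released by sonication. This background could be substantial, but the PGA-negative extracts address it, provided they are matched for age and protein concentration. Residual differences between strains matter mainly when PGA is a small part of the total signal. For example, a 10% background mismatch gives only about a 3% error when the PGA signal is three times background, but a large error near the detection limit.

The measured fold change should therefore be close to the true change in PGA per soluble protein in those extracts, roughly within 10–20% as a practical estimate, when both ages read clearly above the negative strain. Subtraction should be done at each age before taking the ratio. Spiking purified PGA into a negative extract and running both assays would confirm recovery, but the plan is sound as it stands.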